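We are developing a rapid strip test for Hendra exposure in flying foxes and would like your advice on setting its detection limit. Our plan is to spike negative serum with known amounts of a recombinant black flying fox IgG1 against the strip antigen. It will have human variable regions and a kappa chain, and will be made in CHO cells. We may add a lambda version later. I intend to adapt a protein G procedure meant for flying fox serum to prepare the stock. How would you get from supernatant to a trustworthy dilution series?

Your detection limit depends on knowing how much intact, active antibody you add, so start with the stock. I would purify it on protein A. Flying fox serum IgG can prefer protein G, but this recombinant IgG1 purifies on both, with similar gel and size-exclusion profiles, and the protein A material binds antigen at least as well in ELISA.

My bet is that it binds both because it keeps most of the contact residues found in human IgG1. As for serum, you could suspect other subclasses, or a liking for G in IgG1 itself that still leaves adequate binding to A. I wouldn't put money on one over the other.

1. Clarify the supernatant, set a little aside, and load the rest onto protein A below the column's capacity.

2. Collect the flow-through and keep it. Matching quality doesn't mean matching yield, and this lets you detect and recover anything that fails to bind.

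3. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4.

4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Put a meter in that buffer beforehand, as acetate is a weak buffer so low down. Neutralise the fractions and exchange them into your storage buffer.

5. Look for bands near 50 and 25 kDa on a reducing gel and a size-exclusion peak in the same position as human IgG1. Confirm antigen binding by ELISA.

6. Measure the concentration of intact IgG, make twofold dilutions in negative serum, and run replicate strips alongside unspiked serum. Report the lowest consistently positive concentration as the limit for this control antibody.

For a lambda version, protein A would be my first try, but I would look for heavy chain in the flow-through of a small run before scaling up. For the kappa stock, go straight to protein A.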